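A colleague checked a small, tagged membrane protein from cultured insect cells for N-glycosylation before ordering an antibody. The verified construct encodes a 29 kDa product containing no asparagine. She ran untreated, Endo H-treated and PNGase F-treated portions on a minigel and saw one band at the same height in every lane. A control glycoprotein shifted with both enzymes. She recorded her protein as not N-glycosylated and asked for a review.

Her conclusion stands. Matching bands need caution when a protein might retain a tiny N-glycan remnant. In that case, adjacent Endo H and PNGase F digests of a sensitive form test whether the gel resolves one GlcNAc from none. This protein has no asparagine, so it has nowhere to attach an N-glycan or retain a stub. Identical migration is exactly what she should see, and testing the gel's resolution would add nothing. She can file the blot with the construct record and order the antibody as planned.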